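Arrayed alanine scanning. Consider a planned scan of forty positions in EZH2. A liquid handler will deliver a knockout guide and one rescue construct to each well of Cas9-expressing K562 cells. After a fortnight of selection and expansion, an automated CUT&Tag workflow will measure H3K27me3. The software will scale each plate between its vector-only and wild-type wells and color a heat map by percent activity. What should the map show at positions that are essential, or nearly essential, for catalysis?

Each value arises from antibody-directed tagging of chromatin in a mixed population of edited cells. It therefore combines methylation by the introduced enzyme with whatever background those cells retain. Plate scaling assumes that vector-only wells measure this background for every construct.

In bulk K562 knockouts at day 14, however, empty vector leaves more H3K27me3 than catalytically dead EZH2 Y731F does. For substitutions sharing the dead protein's background, the software subtracts too much. Essential positions will then have negative values, and nearly essential ones can appear wholly inactive. Additional vector-only wells cannot help, because they only measure the same offset more precisely.

The plate layout should therefore include Y731F wells as well as vector-only wells, with identical handling and matched expression across rescues. For constructs that express and assemble normally, the normalized signal S gives:

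Percent activity = 100 × (S_construct − S_dead)/(S_WT − S_dead).

Where the two sets of control wells agree, either may anchor the map. Where vector-only wells read higher, anchor it on Y731F and mark the vector-only value on the color bar.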